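An antibody pulldown is meant to lift one protein out of a cell extract, together with its partners. But an antibody that looks specific for the enzyme PKM2 on denatured blots can also lift out its relative PKM1 when the proteins are folded, and PKM2 gets credit for all the partners. Specificity, you see, is established only for the conditions in which someone examined it.

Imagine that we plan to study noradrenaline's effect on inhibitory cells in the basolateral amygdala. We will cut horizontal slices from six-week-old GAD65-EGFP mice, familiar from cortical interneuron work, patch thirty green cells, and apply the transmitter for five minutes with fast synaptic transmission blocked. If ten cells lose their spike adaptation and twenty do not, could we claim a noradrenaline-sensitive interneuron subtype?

Notice that our only evidence of identity is a tag tested somewhere else. When such a tag takes in a second population, that population's behaviour looks like a discovery about the first. Green fluorescence is our antibody, cortex is our blot, and the amygdala is our extract. Our PKM1 is the principal neuron, so the new subtype could consist of ordinary excitatory cells.

The analogy can't tell you how many to expect, but staining suggests that about a third of this line's green cells in the basolateral amygdala are principal neurons. The evidence is modest, and the expression is unexplained. It doesn't prove that our responders are those cells, but we could claim only that some green cells respond.

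So check sections from several mice with the excitatory marker CaMKII, and record about forty-five cells if you want thirty interneurons. Fill them all, because firing pattern won't settle identity. Dense spines and CaMKII indicate a principal neuron, while sparse spines and VGAT-positive boutons indicate an interneuron. Then ask whether the split in responses survives among confirmed interneurons.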